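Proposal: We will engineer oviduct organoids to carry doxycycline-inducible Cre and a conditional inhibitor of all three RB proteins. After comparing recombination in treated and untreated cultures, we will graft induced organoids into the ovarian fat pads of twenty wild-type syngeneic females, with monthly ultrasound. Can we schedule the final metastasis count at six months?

Review: A long study using an inducible switch usually depends on that switch staying off elsewhere in the body. Such switches are seldom wholly silent, and a rare permanent change can grow into disease if the altered cells multiply. Pax8rtTA;TetOCre mice, for example, recombine in thymic epithelium without doxycycline, even when the oviduct is clean. With RB family inactivation, thymic overgrowth kills them within about two months, which is why their validation must include untreated thymus.

That requires Cre and the conditional allele to be present in the thymus. Your hosts are wild type, and both components arrive only in the graft, so their thymic epithelium has nothing to recombine. The comparison of cultures is the appropriate test of your switch. Schedule the count at six months, with the usual humane endpoints for tumor burden.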